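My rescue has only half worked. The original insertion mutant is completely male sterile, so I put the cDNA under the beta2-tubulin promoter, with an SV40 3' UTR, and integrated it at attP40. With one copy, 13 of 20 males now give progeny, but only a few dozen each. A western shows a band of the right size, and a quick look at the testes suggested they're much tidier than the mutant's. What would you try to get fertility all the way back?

I'd make the transgene homozygous first, and start building a genomic rescue at the same time. Too little protein is the easiest explanation to test, and a band of the right size doesn't tell you there is enough. Compare zero, one and two copies in the mutant, with a testis western against wild type if your antibody sees the native protein. Homozygous attP40 can have phenotypes of its own, so include an empty-site control or put the second copy at attP2.

If two copies don't help, suspect timing. The beta2-tubulin promoter comes on in primary spermatocytes, so it misses earlier germ cells and the somatic cyst cells. Many spermatid proteins also depend on their own UTRs for delayed translation, so yours may be made too early and run out. A genomic fragment with the introns, both UTRs, about 2 kb upstream and 1 kb downstream usually addresses these problems, and supplies any isoform your cDNA lacks. It's your best chance of full fertility. For a large gene, use a BAC or an existing duplication.

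Next comes the mutant chromosome, which may carry a second hit, or the insertion may affect a neighbor. Test your current transgene with the insertion over a deficiency or an independent allele. Full rescue there points to a linked mutation, which you can recombine away. A neighbor may also be uncovered by the deficiency, so a clean CRISPR null is the better test of that, and your fallback if nothing else works.

Too much protein is also possible with this strong promoter. If two copies are worse, or the transgene lowers fertility in wild type, go straight to the native promoter.

Run the crosses together, using about 20 young males per genotype, each with three virgins for five days, and heterozygous siblings as your benchmark. Also check seminal vesicles after three days without females, since tidy testes can still yield few motile sperm. Your partial rescue is already good evidence that you have the right gene.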